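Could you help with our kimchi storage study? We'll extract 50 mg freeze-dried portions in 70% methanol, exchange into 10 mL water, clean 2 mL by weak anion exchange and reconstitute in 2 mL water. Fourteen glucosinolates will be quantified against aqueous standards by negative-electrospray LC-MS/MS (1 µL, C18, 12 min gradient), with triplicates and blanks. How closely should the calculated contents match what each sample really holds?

They should match reasonably well. As a rough estimate, expect compounds comfortably above their quantification limits to come within 10–20% of the true content, usually on the low side because extraction and cleanup lose a little.

The main question with aqueous standards is whether kimchi components suppress the electrospray signal, which neither triplicates nor blanks would reveal. For that to cause a large error, enough material would have to reach the source at the same time as the analytes. Your final solution represents 5 mg of dry kimchi per mL, so a 1 µL injection carries the extract of just 5 µg, even before allowing for cleanup. The anion exchange step removes most sugars and other neutral or cationic material, and remaining salt runs near the C18 solvent front. The earliest, most polar glucosinolates may be affected somewhat, but substantial suppression across the panel is unlikely at this load.

The preparation also suits these compounds. Glucosinolates dissolve readily in 70% methanol, which also curbs myrosinase activity. Their sulfate groups stay charged, so they bind to the protonated exchanger and are released when base neutralizes it. Taking 2 mL through cleanup and reconstituting in 2 mL leaves the nominal concentration unchanged, and samples and standards are both injected in water.

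To calculate the content in µmol/g dry weight, multiply the measured concentration in µmol/L by 0.010 L and divide by 0.050 g. A reading of 5 µM therefore corresponds to 1 µmol/g. Small proportional losses should be similar at each storage time, so the relative changes in your study should be more accurate still than the absolute contents.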